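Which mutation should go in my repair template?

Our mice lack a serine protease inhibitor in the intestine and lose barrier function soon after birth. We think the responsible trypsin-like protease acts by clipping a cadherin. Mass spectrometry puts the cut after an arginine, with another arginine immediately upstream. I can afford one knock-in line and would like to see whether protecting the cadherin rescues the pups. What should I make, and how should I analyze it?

Make a single arginine-to-glutamine change at P1, the residue just before your mapped cut. It is tempting to remove the upstream arginine too, but one substitution can eliminate most excess cleavage, while two can leave an animal nearly as sick as a substrate null. You could recreate the gut failure you meant to cure.

1. Build the glutamine variant, which loses the charge while retaining similar bulk. Revisit the neighbor only if this variant is still substantially cleaved. Several demonstrably used sites may require more edits.

2. Screen it in cells for resistance, expression, localization and dimerization. Failure rules it out. Passing does not establish function, and neither does normal staining in tissue.

3. Blot intestine from knock-ins lacking the inhibitor, since culture can conceal residual cutting. On one blot, calculate r = cleaved/intact for these animals, disease controls and healthy controls. Suppression is (r_disease − r_knockin) / (r_disease − r_healthy). A value near 1 means that the excess cleavage is essentially gone.

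4. Compare homozygotes that still have the inhibitor with wild-type, cadherin-null and protease-null mice, using survival, histology and quantitative gut permeability. This is the decisive check. If your line resembles the cadherin null, it cannot test rescue. If it resembles the protease null, some cleavage is probably needed for health.

5. Use that comparison to choose an age when disease controls are already affected but the allele alone has caused no damage. Score rescue then.

6. If there is no rescue, delete the protease in the knock-in disease background. Recovery with no further fall in cadherin cleavage points to another action of the enzyme. Check total cadherin too, because it can disappear without being cut.

The evidence is limited to one protein, and it does not separate the number of substitutions from the choice of amino acid. Your single mutant could still be partly defective, so budget for step 4.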